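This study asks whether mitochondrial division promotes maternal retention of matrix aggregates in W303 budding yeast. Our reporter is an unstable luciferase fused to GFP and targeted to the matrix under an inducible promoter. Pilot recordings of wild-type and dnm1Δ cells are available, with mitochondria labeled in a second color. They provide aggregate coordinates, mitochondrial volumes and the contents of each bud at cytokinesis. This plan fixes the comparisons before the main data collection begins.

**Primary contrast.** We will compare wild type with dnm1Δ fzo1Δ, which remains tubular without fission. The dnm1Δ strain will serve only as a morphology control, because its nets concentrate aggregates and can erase or invert a retention defect. Volume adjustment cannot remove bias from such uneven loading.

**Secondary contrast.** We will probe residual clustering through the matrix with dnm1Δ mgm1Δ, whose tubules are believed to lack matrix continuity.

**Strain acceptance.** DNM1 must be deleted first to preserve mitochondrial DNA. Imaging every ten seconds must confirm tubules without fission.

**Outcomes.** Following 90 minutes of induction, we will record aggregate number and mean distance from the centroid for at least 90 minutes. The proportion of aggregate-positive buds will be estimated from 150–300 cells per genotype, overall and stratified by initial count.

**Interpretation.** Support for remodeling requires both delayed clustering and increased inheritance in the double mutants. Neither isolates fission from fusion, and Mgm1 loss also affects cristae. Prior evidence covers one protein and background, so we assume no effect size.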